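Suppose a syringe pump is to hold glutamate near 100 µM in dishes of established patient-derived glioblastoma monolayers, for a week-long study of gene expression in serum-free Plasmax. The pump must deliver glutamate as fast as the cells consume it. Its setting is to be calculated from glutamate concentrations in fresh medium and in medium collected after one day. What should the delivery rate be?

Let a dish of volume V start at concentration C₀ and consume glutamate at net rate U. Initially, C(t) ≈ C₀ − Ut/V.

Concentration cannot fall below zero, so the one-day estimate, V(C₀ − C₂₄)/24, can never exceed VC₀/24. That ceiling depends on supply alone.

Some of these monolayers do clear about 100 µM in roughly three hours, probably leaving 21 hours near zero. For them, U is at least about VC₀/3, eight times the ceiling. A pump set from the endpoint would fall far behind.

U must therefore come from readings taken before exhaustion. Clearance is not consistent across laboratories, so measure yours at 0, 1, 3 and 24 hours, at working density and volume, beside identically coated cell-free dishes. If glutamate falls steadily and stays plentiful, the endpoint serves. Otherwise, sample the opening decline closely, a step supported by practical use without a side-by-side validation against endpoints. Fit its linear portion, well above detection:

U = V × (cell-free slope − culture slope).

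Divide by protein to scale between dishes. Start the pump at a flow of U divided by the stock concentration.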